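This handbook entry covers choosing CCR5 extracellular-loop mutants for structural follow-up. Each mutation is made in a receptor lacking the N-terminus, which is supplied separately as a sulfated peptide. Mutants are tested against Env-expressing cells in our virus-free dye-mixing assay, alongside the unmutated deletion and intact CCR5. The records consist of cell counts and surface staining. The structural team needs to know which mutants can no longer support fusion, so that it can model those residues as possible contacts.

1. Include 200 μM peptide from cell mixing through a two-hour, fusion-arrested hold. Truncated receptor apparently engages slowly, and only after peptide binds. Late addition wastes the hold, while immediate 37°C incubation probably inactivates Env too soon. Both can make working mutants look dead.
2. Run that hold at each receptor's warmest nonfusing temperature, determined beforehand. Expect about 27°C for deletions with peptide. Reserve 18°C for intact CCR5, since deletions engage poorly there.
3. Give control wells saturating gp41 inhibitor just before warming. Dye mixing there reveals failed arrest.
4. Incubate for two hours at 37°C, retaining peptide, so fusion can finish.
5. Compute rescue as 100 × [F(deletion with peptide) − F(deletion alone)] / F(intact), which removes peptide-independent fusion. F is fused cells divided by fused cells plus unfused targets touching effectors.
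6. Before nominating a mutant, check its density and try longer holds, since scarce or slow receptors can mimic inactive ones. Evidence for this timing is thin, so confirm it with unheld and late-peptide wells.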